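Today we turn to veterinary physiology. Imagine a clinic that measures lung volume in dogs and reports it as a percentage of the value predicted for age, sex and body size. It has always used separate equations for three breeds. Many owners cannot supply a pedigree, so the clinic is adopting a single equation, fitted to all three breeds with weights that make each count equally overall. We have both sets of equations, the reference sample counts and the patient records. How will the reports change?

You probably expect the new prediction to sit among the old ones, so that the breed with the largest lungs always scores better. But equal weight overall does not mean equal weight at every age. Suppose that breed supplied most of the oldest dogs. As age rises, the sample shifts toward larger lungs, and the fitted curve reads that shift as slower aging. Because the curve was fitted afresh, it can even climb above all three old predictions.

So your first and most important step is to evaluate every equation over the clinic's ages and body sizes, separately by sex. Mark wherever the new curve crosses an old one.

Second, convert each record. New percent predicted equals old percent predicted times the old prediction, divided by the new prediction. Wherever the new prediction is higher, the dog loses points with no change in its lungs.

Third, calculate relative annual decline as 100 × [P(age) − P(age + 1)] / P(age), where P is predicted volume. If the new curve is flatter, a dog following the old one will seem to deteriorate.

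Fourth, within each age band, multiply each breed's count by its weight and divide by the sum of those products. Shares that trend with age warn you that breed and age are confounded.

Finally, repeat the analysis using an average of the old breed predictions, which holds the mix fixed and needs no pedigree. Report both versions if the conclusions differ.

Only those calculations can tell you whether these dogs are affected. In human spirometry, the pooled GLI 2023 prediction for forced vital capacity exceeds even the highest GLI 2012 prediction after about 78 in women and 91 in men of average height. Weighting is the likely explanation, though it has not been confirmed by refitting, and a crossover alone cannot tell you which curve better describes healthy aging.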